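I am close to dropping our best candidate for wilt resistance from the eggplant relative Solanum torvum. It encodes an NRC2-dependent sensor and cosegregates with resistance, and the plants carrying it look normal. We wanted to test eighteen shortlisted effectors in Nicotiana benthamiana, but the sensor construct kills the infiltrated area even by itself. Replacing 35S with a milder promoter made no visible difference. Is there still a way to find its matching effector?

Keep the candidate. A real resistance protein can set off N. benthamiana's NRC helpers while remaining quiet with a helper from its own species. Test that pairing before building more promoter constructs.

Put the sensor alone into nrc2/3/4 and wild-type leaves. If the knockout also dies, this explanation is insufficient. If it survives, do the screen there, since adding an S. torvum helper to wild type would leave the resident ones active.

Next, clone the S. torvum NRCs under 35S and try each in the knockout with and without your sensor, beginning with NRC2. Include N. benthamiana NRC2 to see whether it brings the unwanted death back. You need a helper that leaves tissue green with your sensor but kills with a known compatible sensor-effector pair. This approach rests on very few sensors, so let your pilot decide.

Then infiltrate sensor, selected helper and each effector together, starting at OD600 0.2 and scoring after three days. Run the no-effector mixture and the known pair plus helper alongside. Hits should disappear when you swap in an unrelated sensor. Finally, confirm wilt resistance in stable transformants.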